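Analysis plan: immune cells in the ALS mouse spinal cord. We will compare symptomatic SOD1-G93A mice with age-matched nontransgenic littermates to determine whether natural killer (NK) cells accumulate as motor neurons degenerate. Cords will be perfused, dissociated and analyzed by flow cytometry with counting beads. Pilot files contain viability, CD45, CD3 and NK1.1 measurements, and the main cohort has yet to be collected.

The pilot relies on NK1.1 in a tissue where microglia and CD45-high F4/80+ myeloid cells can carry it. Diseased microglia upregulate its gene, Klrb1c, suggesting real expression that Fc blocking cannot remove. More CD45+CD3−NK1.1+ events would therefore not establish more innate lymphoid cells of any kind.

We will add CX3CR1, F4/80, CD11b, NKp46, CD49b and CD49a and assign lineage first. Compartments will be CD45-intermediate CX3CR1+ microglia, CD45-high myeloid cells bearing CX3CR1 or F4/80, and CD45-high candidate lymphocytes lacking both. CD11b alone will not exclude a cell, because mature NK cells express it.

The primary outcome will be nonmyeloid CD3−NK1.1+NKp46+CD49b+ cells per cord, with CD49a distinguishing type 1 innate lymphoid cells. Each compartment's NK1.1+ count will be its total multiplied by the fraction above its own background. Its contribution will be its disease-minus-control difference divided by the total difference.

Evidence for myeloid NK1.1 is limited and laboratories disagree about NK infiltration, so we will measure Klrb1c in sorted myeloid cells and stain sections for NKp46, using spleen as a positive control.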